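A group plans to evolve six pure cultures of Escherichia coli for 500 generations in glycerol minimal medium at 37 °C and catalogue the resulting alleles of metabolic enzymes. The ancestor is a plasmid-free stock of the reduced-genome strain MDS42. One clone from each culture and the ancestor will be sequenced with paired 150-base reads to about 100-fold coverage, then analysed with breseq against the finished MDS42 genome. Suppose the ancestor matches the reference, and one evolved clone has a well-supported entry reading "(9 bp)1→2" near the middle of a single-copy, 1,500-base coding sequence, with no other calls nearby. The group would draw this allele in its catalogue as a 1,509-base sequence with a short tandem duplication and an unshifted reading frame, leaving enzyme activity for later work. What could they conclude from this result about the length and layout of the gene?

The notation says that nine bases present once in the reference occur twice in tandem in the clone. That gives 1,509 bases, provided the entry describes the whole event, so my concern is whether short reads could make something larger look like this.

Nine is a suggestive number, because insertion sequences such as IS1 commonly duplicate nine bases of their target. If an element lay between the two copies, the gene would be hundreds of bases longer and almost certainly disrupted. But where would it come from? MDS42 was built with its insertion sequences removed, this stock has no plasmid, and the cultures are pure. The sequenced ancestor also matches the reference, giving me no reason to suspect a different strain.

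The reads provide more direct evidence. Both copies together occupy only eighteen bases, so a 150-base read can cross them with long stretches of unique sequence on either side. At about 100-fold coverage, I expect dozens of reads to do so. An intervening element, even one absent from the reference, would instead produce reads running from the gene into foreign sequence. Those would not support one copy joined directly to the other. What I have been given, though, is the summary entry, and I should not treat it as if I had inspected those reads. Limited experimental evidence suggests that breseq can list an element's insertion as just the target duplication, with no element named. In a strain carrying active insertion sequences, this line alone would leave the length open. My confidence here rests on the strain, because a pure, plasmid-free culture of MDS42 has no element to insert. A local replication error can duplicate nine bases without one, and the gene has no second copy to attract misplaced reads. I see no need for extra PCR or long-read sequencing.

Nine added bases bring 1,500 to 1,509 and preserve the downstream frame wherever they fall. Any new codon at the join can be read from the sequence already in hand, and the group is making no claim about whether the enzyme still works. I would draw the allele as they propose, 1,509 bases long, with a short tandem duplication near the middle and an unshifted reading frame.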